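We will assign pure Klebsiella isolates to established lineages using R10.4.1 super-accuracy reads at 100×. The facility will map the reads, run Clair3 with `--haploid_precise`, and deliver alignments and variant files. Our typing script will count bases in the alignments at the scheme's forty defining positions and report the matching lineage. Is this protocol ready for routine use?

Comments: The workflow contains a pass-or-fail rule, and such rules lose true cases that lack the expected appearance. This one can discard sound SNPs mislabelled as heterozygous, hiding differences whenever Clair3's output determines which positions are inspected.

Here it determines nothing of the kind. The scheme fixes the positions beforehand, and the script reads alignments, which Clair3 does not alter. A SNP missing from the variant file is still counted, so a second caller would contribute no sites. Proceed as drafted:

1. Sequence and map each isolate.
2. Count bases at the forty positions.
3. Report the matching lineage.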